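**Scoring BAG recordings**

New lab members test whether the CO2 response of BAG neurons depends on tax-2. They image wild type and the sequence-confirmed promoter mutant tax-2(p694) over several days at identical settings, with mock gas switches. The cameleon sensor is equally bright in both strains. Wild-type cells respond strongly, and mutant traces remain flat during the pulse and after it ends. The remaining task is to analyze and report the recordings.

Use the ordinary two-strain comparison and report that the BAG response depends on tax-2. A promoter allele misleads when a surviving response is taken as independent of the gene, as can happen in AFD, and a null is then needed. Here nothing survives for leftover gene function to explain.

1. Calculate (Rf − R0)/R0 for each worm, with R0 as the mean YFP/CFP ratio before CO2 and Rf as the mean during the response. This adjusts for differences in starting ratio.
2. Choose the response window from wild-type traces and apply it to both strains, because searching flat traces for a maximum only selects noise.
3. Compare the genotypes using animals as the replicates, since repeated pulses in one worm are not independent.
4. Plot the mock switches beside the CO2 trials, so readers can see that a normal response would have been obvious.
5. State that p694 abolishes the detectable CO2 response in BAG. Limit the claim to that neuron, because the same allele can affect other cells differently.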